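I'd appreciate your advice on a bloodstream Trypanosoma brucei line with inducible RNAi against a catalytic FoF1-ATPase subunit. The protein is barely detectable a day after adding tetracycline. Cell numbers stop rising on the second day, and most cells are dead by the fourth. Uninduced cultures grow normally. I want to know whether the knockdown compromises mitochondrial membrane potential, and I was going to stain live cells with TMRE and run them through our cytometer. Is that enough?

Yes, TMRE suits this line. It can mislead when a knockdown keeps growing, because the remaining enzyme may be enough to sustain the potential. That is when testing sensitivity to the ADP/ATP carrier inhibitor carboxyatractyloside is useful. Your cells arrest and die, which points to the reserve being exhausted, and a growth-based drug screen would be uninterpretable. Measure the potential directly, as you intended.

1. Sample at induction and at about 12, 24, 36 and 48 hours, with matched uninduced cultures. Near-complete enzyme loss should collapse the potential within roughly two days.
2. Stain equal cell densities with the same nonquenching TMRE concentration for the same time.
3. Include an FCCP-treated sample to define the depolarized baseline.
4. Exclude dead cells with a compatible viability dye, since they lose potential whatever killed them.
5. Subtract the FCCP baseline and express median fluorescence relative to uninduced cells, repeating with independent inductions.

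Take counts and immunoblot samples alongside. A signal that falls in still-living cells as the subunit disappears supports the conclusion you are testing.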